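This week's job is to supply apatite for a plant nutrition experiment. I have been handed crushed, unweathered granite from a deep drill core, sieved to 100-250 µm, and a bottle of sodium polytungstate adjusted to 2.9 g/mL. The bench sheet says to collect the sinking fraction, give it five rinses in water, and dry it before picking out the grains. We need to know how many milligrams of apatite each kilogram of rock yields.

Are five rinses too many? They would be for a soil carbon budget, where washing a sodium-soaked heavy fraction carries off organic matter bound to the minerals. But this is fresh granite, with no such organic coating to lose, and I am weighing crystals that barely dissolve in water. Dried polytungstate would add false mass and end up in the plant pots. I will do all five rinses, letting the grains settle each time, then dry them, pick out the apatite, and divide its mass by the mass of rock processed.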